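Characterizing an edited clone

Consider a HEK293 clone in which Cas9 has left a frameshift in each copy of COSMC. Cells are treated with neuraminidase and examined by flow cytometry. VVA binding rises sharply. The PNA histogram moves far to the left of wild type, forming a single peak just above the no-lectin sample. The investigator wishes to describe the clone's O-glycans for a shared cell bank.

The appropriate entry is "Core 1 strongly reduced". Calling the clone Core 1-free assumes that C1GALT1 has only one chaperone, yet the presumed pseudogene COSMC2 appears to provide a weak substitute. The small peak shift may therefore reflect genuine synthesis.

Because support comes only from lectin staining, test this locally. Stain a matched C1GALT1 knockout to establish background, then calculate relative binding as (clone − background) / (wild type − background). A reproducible excess probably represents Core 1. If additionally disrupting COSMC2 removes it, compensation is the likely source.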